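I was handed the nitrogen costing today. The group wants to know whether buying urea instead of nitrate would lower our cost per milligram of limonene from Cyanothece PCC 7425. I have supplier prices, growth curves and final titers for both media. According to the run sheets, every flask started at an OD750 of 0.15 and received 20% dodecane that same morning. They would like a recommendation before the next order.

My cost figure divides by titer, so I first need a fair titer for urea. This strain barely notices dodecane on nitrate, but the solvent inhibits dilute urea cultures. That early setback costs more limonene than early trapping saves, so these records probably overstate the cost of using urea.

I will request triplicates with dodecane at inoculation, at 72 hours and never, in both media, matching each 1 mM urea with 2 mM nitrate. Dividing overlaid growth by solvent-free growth within each medium will isolate the solvent's effect.

For each timing, I need overlay concentration times remaining overlay volume, plus limonene withdrawn in samples, all divided by culture volume. I will then divide each medium's running cost per liter by its best titer. Per-cell yields would conceal the missing biomass.

I should not promise savings. Even with the wait, I expect at most about half the nitrate yield. The 72-hour figure also rests on thin evidence, so my spreadsheet must use the gain we actually measure.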